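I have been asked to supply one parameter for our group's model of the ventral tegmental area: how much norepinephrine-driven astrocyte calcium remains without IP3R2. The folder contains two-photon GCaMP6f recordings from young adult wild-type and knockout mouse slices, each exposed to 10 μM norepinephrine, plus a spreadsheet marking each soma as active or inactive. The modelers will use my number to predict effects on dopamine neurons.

I see two shortcuts, and they could err in opposite directions. Entering zero assumes that knockouts are silent. Dividing the active fractions could give almost one, because most knockout somata here may cross threshold despite a much weaker signal.

Before either genotype goes into a ratio, I need a real denominator. Wild-type VTA somata respond almost universally in some hands and not noticeably in others, for reasons still unknown. If ours are flat, I will request a hippocampal positive control and withhold the parameter.

Otherwise, I will recompute (F − F0)/F0 with a fixed pre-drug F0 to preserve slow elevations. My window will be the minute after whole-field fluorescence climbs two standard deviations above its baseline mean. I will average somatic maxima and areas within each mouse, then divide knockout by wild type.

Roughly a third for height and half for area would be plausible, but the evidence is too narrow to borrow those values. I will send our measured ratios with example traces, because scaling down an oscillation would misrepresent a sustained rise.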